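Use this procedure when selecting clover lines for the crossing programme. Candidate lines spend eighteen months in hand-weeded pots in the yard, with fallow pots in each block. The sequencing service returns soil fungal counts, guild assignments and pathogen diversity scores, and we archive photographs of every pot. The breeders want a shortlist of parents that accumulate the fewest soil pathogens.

1. Score moss, liverwort and weed cover from the photographs, including fallow pots. Lines cast different shade and may shelter different plants, whose parasites also count as pathogens. Hand weeding leaves moss.
2. For each comparison between lines, divide every taxon's difference in mean read share by the guild's difference. This reveals whether one fungus determines the ranking.
3. Verify the main contributors' identities and published hosts. A moss specialist such as Eocronartium says little about clover, and its absence from fallow pots would not make clover its host.
4. Recalculate abundance, diversity and rankings without the dominant taxon and specialists on other hosts, keeping both versions. This matters most, because the raw total could have us breeding for canopies that discourage moss.
5. Shortlist on plausible clover pathogens, restoring the dominant taxon if it is one. Abundance alone is no reason to discard it. Do not credit a line with resistance when its advantage depends on another plant's parasite.
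6. Where an uncertain host changes the shortlist, examine clover and moss tissues separately, since soil reads cannot establish infection.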